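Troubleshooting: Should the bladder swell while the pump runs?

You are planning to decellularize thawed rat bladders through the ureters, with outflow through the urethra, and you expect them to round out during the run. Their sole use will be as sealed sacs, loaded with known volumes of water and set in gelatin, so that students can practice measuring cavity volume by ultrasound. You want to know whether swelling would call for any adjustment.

Swelling with detergent is a concern when matrix composition matters, because it leaves more DNA and less collagen and glycosaminoglycan per wet weight than drainage through a cut apex. Your targets only need to enclose a known volume. Their composition is irrelevant to that, and cutting would ruin them.

Confirm that fluid leaves the urethra, and clear any kink that stops it. Otherwise, let the bladders swell and finish the usual perfusion. Wash them, tie the ureters, add the measured water, tie the urethra and embed those that don't leak.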